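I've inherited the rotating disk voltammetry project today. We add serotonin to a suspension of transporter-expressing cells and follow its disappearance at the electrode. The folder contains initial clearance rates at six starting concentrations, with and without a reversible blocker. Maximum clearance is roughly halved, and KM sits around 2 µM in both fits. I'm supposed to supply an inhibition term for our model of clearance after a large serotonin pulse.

I could just scale Vmax, but that would build in equal potency at every serotonin level. Do I know that? The blocked traces are shallow, so KM could have dropped by a third without my noticing. And a big pulse leaves many transporters waiting to turn back outward. If our blocker prefers those inward-facing ones, it might be around three times as potent at the peak as in the tail. Using an electrode changes none of this.

So I need whole blocker titrations at 0.1, 2 and 10 µM serotonin, interleaved on one cell batch. I'll reproduce the old preincubation and take slopes before much substrate disappears. Each pulse gets fresh cells, since earlier serotonin exposure could alter the shift.

I'll divide the low-serotonin IC50 by the high-serotonin one and accept constant potency only if the confidence interval is tight around 1. Otherwise I'll fit 1/IC50 as a linear function of [S]/(KM + [S]) and multiply modeled clearance by 1/(1 + [I]/IC50).

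My threefold guess has thin support, so only measured values go into the model.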